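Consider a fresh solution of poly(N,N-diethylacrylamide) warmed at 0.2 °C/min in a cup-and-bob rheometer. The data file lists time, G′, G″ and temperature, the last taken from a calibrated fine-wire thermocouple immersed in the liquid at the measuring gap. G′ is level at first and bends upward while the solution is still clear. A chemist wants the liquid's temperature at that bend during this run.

Ordinarily one reads the temperature straight off the curve, which fails if sensor and liquid warm out of step. To see when, let the jacket temperature J rise at rate r. A body with lag time τ obeys dT/dt = (J − T)/τ. Once the ramp is steady, dT/dt = r, so T = J − rτ. Writing this for both sensor and sample, then subtracting, gives

reading − sample temperature = r(τ_sample − τ_sensor).

A sensor buried in the bob could have the longer lag, making fast ramps read low. This explanation is unconfirmed and experience across laboratories is mixed, so with such a sensor, check the sign by varying r and adopt the slow-rate plateau.

Here, however, the thermocouple sits in the measured liquid and follows it within seconds. The lag times practically cancel: even three seconds would contribute only 0.01 °C. The ordinary reading therefore stands. Intersect lines fitted to the baseline and initial rise of log G′, and report that temperature uncorrected. Call it a pre-gel onset, since the bend alone does not establish gelation.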